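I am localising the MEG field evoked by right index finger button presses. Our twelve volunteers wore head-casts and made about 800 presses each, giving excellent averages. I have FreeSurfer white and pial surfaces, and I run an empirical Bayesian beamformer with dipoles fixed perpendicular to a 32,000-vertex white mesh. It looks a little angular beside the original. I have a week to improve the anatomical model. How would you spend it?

The usual move is to copy normals from the original mesh or average them over patches, but that is unlikely to raise your model evidence. Either alters white-surface directions by around 10°, while even good MEG data only distinguish about 15°. Both also describe a single boundary, which columns may cross obliquely.

Spend the week on white-to-pial link vectors, which lie about 25° from your current directions.

First, find the original index of every retained white vertex and select that same pial vertex. Reuse the white triangulation. Decimating the pial mesh separately would destroy the pairing.

Next, leave each source at its white coordinate w and aim it at the pial coordinate p, using (p − w)/‖p − w‖. Calculate fresh lead fields.

Finally, run the beamformer on identical data with each model and take link minus normal free energy. Tally volunteers above 3 and below −3 separately. Inspect the motor peaks too, as they can shift by around a centimetre.

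The approach has had little testing, and better fit does not prove that you have found the true column directions.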